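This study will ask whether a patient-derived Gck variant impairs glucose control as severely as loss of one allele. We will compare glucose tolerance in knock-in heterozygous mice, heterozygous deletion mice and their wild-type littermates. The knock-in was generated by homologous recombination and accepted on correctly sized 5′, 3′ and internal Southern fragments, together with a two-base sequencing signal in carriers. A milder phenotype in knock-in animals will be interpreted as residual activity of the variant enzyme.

That interpretation requires both heterozygous groups to have exactly one normal copy, so we will verify this before enrolling animals. The existing checks would also pass a tandem duplication extending beyond the diagnostic sites. Its retained normal gene could improve glucose control and make an inactive variant seem functional. The likelihood of this is not established.

Digital PCR will measure a shared sequence next to the variant against an autosomal reference. Total copies will be 2 × (Gck/reference in carriers) ÷ (Gck/reference in wild type), and allele-specific probes will give the normal-to-mutant ratio.

With two copies at 1:1, we will compare areas under the glucose curves as planned.

With three copies at 2:1, we will draw no conclusion about residual activity. We will instead define the rearrangement by genome sequencing, identify other duplicated genes, and examine knock-in/deletion liver by cDNA sequencing and targeted mass spectrometry with labelled peptides for both forms. Total glucokinase abundance cannot distinguish them. The physiological comparison will then await a line with verified replacement.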